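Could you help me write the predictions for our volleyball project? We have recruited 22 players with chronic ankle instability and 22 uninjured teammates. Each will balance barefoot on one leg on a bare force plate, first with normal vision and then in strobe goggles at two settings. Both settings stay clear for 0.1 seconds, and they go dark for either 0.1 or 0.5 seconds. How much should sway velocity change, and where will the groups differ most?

Most people would predict a staircase, with the greatest sway and widest group gap at the longer dark interval. However, lengthening that interval also slows the flicker. Occlusion is dark / (clear + dark), and frequency is 1 / (clear + dark), so you are comparing 50% at 5 Hz with 83% at 1.7 Hz. Treat these as unordered conditions.

Predict that uninjured players' velocity will rise by about half at both settings. For injured players, predict an equal or smaller rise at the slower setting than at the faster one, with the wider group gap at 5 Hz. That second prediction has little evidence behind it, so test it two-sided.

Give half of each group the slower setting first, so that practice cannot pass for a setting effect. Prespecify mediolateral velocity, compute 100 × (strobe − baseline) / baseline, and test the group-by-setting interaction before pooling. Finally, review raw velocities, trial order and repeated attempts in each group before describing either setting as harder.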